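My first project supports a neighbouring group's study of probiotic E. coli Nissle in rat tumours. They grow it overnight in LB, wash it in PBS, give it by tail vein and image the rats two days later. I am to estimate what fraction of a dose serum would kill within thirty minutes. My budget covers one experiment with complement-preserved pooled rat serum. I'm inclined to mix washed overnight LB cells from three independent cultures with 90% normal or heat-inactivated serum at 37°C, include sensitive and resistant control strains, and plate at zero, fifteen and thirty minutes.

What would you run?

The choice most likely to draw an objection is the use of overnight cells, since serum killing is usually assayed on exponential cultures. Growth phase alters the envelope and capsule, and stationary cells can survive complement quite differently. Your neighbours inject washed overnight LB cells, though, so those are the cells whose fate you need to know. Subculturing would risk a tidy estimate for a dose that nobody gives.

The serum also suits the question. It comes from the right species, and at 90% it stays close to what the bacteria meet in the circulation, with little chance that dilution limits killing. Rat complement loses activity easily with handling, which could make Nissle look falsely resistant, but your sensitive strain should expose a dead batch. The resistant strain guards against nonspecific toxicity, and heat-inactivated serum accounts for growth or losses unrelated to heat-labile activity. Clumping could lower colony counts without killing anything, although antibody-driven agglutination should largely appear in that arm too.

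I also wondered whether three time points would miss a rapid early drop, which is plausible given Nissle's short O antigen. They might, but you were asked for the fraction dead by thirty minutes, and that does not depend on resolving the curve. Three independent cultures will capture variation between preparations, while the single serum pool means the estimate describes that pool. Liver and spleen will probably remove many bacteria in a living rat, so the result speaks to serum killing alone and cannot predict how many reach the tumour.

I would run it exactly as you propose. Report the fraction killed as one minus the thirty-minute count divided by the starting count, for each culture, with the heat-inactivated result alongside.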